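A sterile F1 can hide a working fertility restorer

A parent can give an almost sterile F1 with a cytoplasmic male-sterile tester and still carry a working restorer. In wheat with Aegilops kotschyi cytoplasm and the Pavon 1RS.1BL tester, some bread wheats and spelts give F1s that set almost no seed. Yet first-backcross (BC1) plants with the same single copy of chromosome 1B, which carries the restorer Rf(multi), set about 2 seeds per spikelet. That is normal for one copy, about two thirds of full set. Finding that the same F1 is fertile in normal cytoplasm does not prove that the restorer is absent.

Be alert whenever you classify a parent as a nonrestorer from its F1 alone. You risk discarding a restorer or chasing a nonrestoring allele that is not there.

The cause is unknown. Dosage of 1B cannot explain it, because that does not change. Possibly the F1's genetic background masks a normal restorer. Alternatively, the restorer may be weak and suffice only in a background drawn mostly from the tester.

Treat the sterile F1 as provisional. A workable way to reveal missed restoration is to backcross it as female to the tester's maintainer, select plants carrying one intact 1B and one 1RS.1BL, and score seed set on bagged heads. Recovery shows that the chromosome can restore in that background, although BC1 is not known to measure allele strength better than F1. Grow single-copy restorer, sterile and normal-cytoplasm controls alongside.

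Recovery does not reliably carry over to another tester. Chromosomes that restore normally after backcrossing give anything from normal single-copy seed set to complete sterility in F1s with a different sterile line. To check your own material, cross the candidate and a known restorer to the sterile line you intend to use, and score both F1s beside the candidate's selected BC1 plants in the same season. If only the known restorer's F1 and the BC1 plants reach the single-copy level, record restoration as dependent on background and do not rely on it for that hybrid.

Recovery in BC1 is established for this cytoplasm and tester in the greenhouse. With other testers, cytoplasms or crops, run the same check before assuming that F1 sterility will either persist or disappear. If BC1 also stays sterile, further backcrosses and a second tester are the first things to try.

Backcross before you declare that a parent lacks a restorer, and choose a hybrid's parents on the fertility of that particular F1.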